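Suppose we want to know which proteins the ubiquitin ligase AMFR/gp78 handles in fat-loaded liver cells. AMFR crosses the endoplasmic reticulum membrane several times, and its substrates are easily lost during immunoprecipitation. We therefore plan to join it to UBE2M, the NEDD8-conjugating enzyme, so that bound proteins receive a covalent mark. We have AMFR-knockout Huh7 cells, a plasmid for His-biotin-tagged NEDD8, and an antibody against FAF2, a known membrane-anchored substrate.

Build about three RING-free fusions at once, including short cytosolic fragments, and choose among them by measured NEDD8 transfer. In this kind of fusion, called a NEDDylator, removing only the RING seems safest because it preserves the membrane region. Yet that protein can be expressed and label almost nothing. AMFR's small CUE domain, easily dismissed as a mere ubiquitin binder, can support labeling even of membrane-anchored FAF2.

1. Fuse UBE2M to CUE alone, to CUE extended through the E2-binding G2BR region, and to the whole ligase minus its RING. If you can afford only one, make CUE through G2BR.
2. Express each with tagged NEDD8 in the knockout cells, using unfused AMFR as the baseline.
3. Blot lysates to confirm that each fusion is present. Then apply two activity tests: blot for total NEDD8 conjugates, and look for NEDD8-modified FAF2. Advance only fusions that pass both, however natural the others appear.
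4. Scale up two active fusions if possible, since fragment boundaries can change the yield considerably. Include unfused UBE2M and a binding-defective fragment, and remember that CUE may also capture proteins ubiquitinated by other ligases.
5. Purify on nickel and then streptavidin, and identify the proteins by mass spectrometry. Look for known partners such as FAF2 and BAG6. A longer list is not necessarily a more specific one.
6. Validate candidates with intact AMFR by endogenous co-immunoprecipitation, binding of purified proteins, and denaturing ubiquitination assays after raising or lowering the ligase.

Compact fusions may give UBE2M better access to substrates or to its E1, but this explanation is unproven. The evidence for the ranking is qualitative and narrow, the false-positive rate is unknown, and soluble fragments may miss substrates recognized inside the bilayer. Step 3 tells you whether the ranking holds in your cells.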